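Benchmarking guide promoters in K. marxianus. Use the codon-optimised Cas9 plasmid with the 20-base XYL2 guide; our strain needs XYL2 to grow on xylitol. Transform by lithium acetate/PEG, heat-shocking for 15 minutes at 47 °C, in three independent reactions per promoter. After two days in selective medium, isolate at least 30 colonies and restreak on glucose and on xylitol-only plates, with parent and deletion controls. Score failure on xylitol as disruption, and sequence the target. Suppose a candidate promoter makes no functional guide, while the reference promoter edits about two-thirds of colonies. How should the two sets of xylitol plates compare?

Essentially all colonies from the candidate promoter should grow on xylitol like the parent, while roughly two-thirds of the reference colonies, about 20 of 30, should fail like the deletion control. The reference figure may be slightly lower if some in-frame edits preserve activity. Both sets should grow on glucose.

Without a functional guide, Cas9 is not directed to XYL2, so xylitol dehydrogenase remains intact. Could transformation or Cas9 expression alone stop growth on xylitol and mimic editing? That would require a lasting, xylitol-specific defect in a sizeable share of colonies. The heat shock is brief and followed by two days of outgrowth, a general Cas9 burden would also show on glucose, and chance mutations in xylitol utilisation are far too rare to expect among a few dozen isolates.

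Sequencing should show wild-type targets in the candidate colonies and mostly small insertions or deletions in the reference colonies that fail on xylitol. Score the candidate at about 0% disruption, against roughly two-thirds for the reference.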